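Dividing by osmolality is meant to make watery and concentrated urine samples comparable. It works for metabolites that dilute along with the other solutes. For a signal that stays constant, a fourfold fall in osmolality invents a fourfold rise. In general, a correction passes on to the result any movement of its own that the measurement does not share as assumed.

A cytometry problem shows how to use this.

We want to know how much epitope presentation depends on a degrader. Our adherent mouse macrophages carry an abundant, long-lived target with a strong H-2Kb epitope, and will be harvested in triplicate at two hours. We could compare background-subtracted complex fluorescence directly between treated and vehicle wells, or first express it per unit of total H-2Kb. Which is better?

The second option introduces a divisor that treatment might move, carrying that movement into the answer. H-2Kb takes osmolality's place, but tends to rise, so the effect would shrink. If complexes quadrupled while the total doubled, a true dependence of 75% would appear as 50%.

Choose the direct comparison. Degrading a single abundant antigen can raise total H-2Kb, probably by relieving a shortage of peptides, though how widely this holds beyond one macrophage line is unknown. Subtract the fluorescence of stained antigen-free cells, calculate 100 × (1 − untreated/treated), and list totals separately. For specificity, check that the degrader leaves the non-presenting H-2Db unchanged, and alters neither allotype in antigen-free cells.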